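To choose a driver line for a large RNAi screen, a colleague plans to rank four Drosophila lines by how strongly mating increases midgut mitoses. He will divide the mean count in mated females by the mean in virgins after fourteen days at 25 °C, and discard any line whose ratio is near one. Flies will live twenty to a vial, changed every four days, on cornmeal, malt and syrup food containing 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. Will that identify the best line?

The ranking depends heavily on the virgin counts, because they are the denominator of every ratio. On this food at one facility, vials of virgin females repeatedly become coated with a mucous film. The film probably increases gut renewal, although it might merely mark wet food or flies that were already infected. Anything that raises mitoses mainly in virgins shrinks the ratio, so he could discard a line that responds well. He should secure the baseline in this order.

1. Keep several virgin and mated vials of each line for fourteen days at the intended density, temperature and transfer interval. Inspect them daily and record film by line and group. If there is none, rank the lines on the usual food.

2. If film appears, prepare the usual food and a version with 3 g of Nipagin per litre of water, with equal solvent in each. The stronger recipe is workable but not known to be superior, so put both virgin and mated females on both foods at the same time.

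3. Score film and count dividing cells. Use the vial as the replicate, since its flies share one surface.

4. Look for effects of the extra preservative. Record survival and egg laying, and compare mitoses between the two foods in mated vials that have no film.

5. If film and virgin mitoses both fall without side effects, use the modified food for both groups, in the ranking and in the screen. If film clears while counts stay the same in both groups, film is unlikely to be distorting the ratios.

6. If film remains or the preservative affects the flies, try moving both groups to fresh standard food every one or two days, and check again.

If only the virgin vials of a line had film, even an impressive ratio needs repeating. He should remeasure that line on film-free food and choose his driver from the clean comparisons.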